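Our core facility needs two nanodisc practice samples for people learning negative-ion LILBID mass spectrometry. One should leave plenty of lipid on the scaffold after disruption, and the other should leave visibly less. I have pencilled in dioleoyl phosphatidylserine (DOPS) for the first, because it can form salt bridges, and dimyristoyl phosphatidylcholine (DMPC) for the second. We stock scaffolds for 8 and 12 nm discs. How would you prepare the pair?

Replace the DMPC with dimyristoyl phosphatidylglycerol (DMPG), or your trainees may see two very similar samples. PC remains heavily attached whether its chains are short and saturated or long and unsaturated. The bonding capacity of PS earns it nothing extra, and dioleoyl PC, PG and PS all behave much alike. DMPG, despite its charge, leaves roughly half as much.

1. Make the heavily loaded sample with any of those dioleoyl lipids in 12 nm discs.
2. Make the lightly loaded sample with DMPG in 8 nm discs, since the smaller scaffold lowers retention further.
3. Verify that each is uniform by size exclusion, and exchange into 50 mM ammonium acetate near pH 7.
4. Find a laser energy that releases monomers with resolved lipid adducts, and use it for both.
5. Calculate N = (lipid-bearing peak width − matching bare scaffold width) / lipid mass, using full widths at half maximum in daltons.

Run replicates before the first class, because this pattern has not been established across instruments. A gap of only one or two lipids is too slight to teach from.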